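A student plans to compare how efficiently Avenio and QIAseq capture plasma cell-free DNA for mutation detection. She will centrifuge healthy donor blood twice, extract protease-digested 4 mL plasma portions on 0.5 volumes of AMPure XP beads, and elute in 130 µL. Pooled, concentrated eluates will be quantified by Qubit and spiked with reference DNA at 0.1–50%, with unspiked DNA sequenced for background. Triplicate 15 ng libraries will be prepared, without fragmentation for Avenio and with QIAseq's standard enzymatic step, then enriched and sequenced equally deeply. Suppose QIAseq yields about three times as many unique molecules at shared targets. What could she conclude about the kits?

The first thing I'd check is what DNA reaches the libraries. Changing extraction supplier is harmless in itself, since both kits receive the same pool, but the bead ratio matters. At 0.5 volumes, AMPure XP mainly binds fragments longer than roughly 500 bp, whereas most cell-free DNA is about 170 bp. She would discard most of it with the supernatant and keep a small amount of long DNA, including residual leukocyte DNA. Double centrifugation reduces that contamination but cannot change the size selection, and Qubit won't reveal it.

This affects the kits unequally. QIAseq's enzymatic step cuts long DNA into usable pieces, while Avenio without fragmentation will amplify and sequence it poorly. If only a third of the 15 ng were short enough, that alone could explain the threefold gap, and the usable share could easily be smaller.

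She could conclude only that QIAseq recovered more molecules from this preparation, most likely because it fragments the input. That would not show better capture of cell-free DNA. She should re-extract with a dedicated cell-free DNA method, or a validated bead ratio near 1.8 volumes, confirm a dominant peak near 170 bp, and use a size-matched reference before comparing again.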